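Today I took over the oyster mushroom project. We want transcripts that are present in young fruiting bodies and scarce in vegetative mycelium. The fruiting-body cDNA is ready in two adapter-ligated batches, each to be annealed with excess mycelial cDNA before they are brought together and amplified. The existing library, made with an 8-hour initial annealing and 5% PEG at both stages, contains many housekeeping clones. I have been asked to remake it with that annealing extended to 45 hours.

More time should remove more housekeeping cDNA, but changing only the time could cost me the whole library. An abundant fragment's single-stranded concentration drops to about 1/(kt), with k the reassociation constant and t the time. By 45 hours the survivors barely find partners, and merging two equally depleted tubes does not concentrate them. Yet that is when the amplifiable molecules, which carry both adapters, must form.

So I need a second change, which is to crowd the pooled reaction with 15% PEG. The stock volume is V × (target − current)/(stock − target). With 10 µl and our 50% stock, that comes to 10 × 10/35, or about 2.9 µl. I will add it without remelting the DNA and give the mixture 24 hours at 68 °C before dilution, end filling and nested PCR.

These timings are not established for fungi, so I will set up 8, 18 and 45 hours, each with and without extra PEG. Among the conditions that amplify reliably, I will keep the one where qPCR shows a spiked tester-only marker gaining most over shared transcripts.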